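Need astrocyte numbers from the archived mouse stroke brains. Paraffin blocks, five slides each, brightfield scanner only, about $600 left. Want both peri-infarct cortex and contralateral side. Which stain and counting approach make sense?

I'd use SOX9 with DAB and light hematoxylin, then count nuclei in QuPath, which is free. GFAP misses many contralateral cortical astrocytes and tangles near the infarct, exaggerating the difference. One rabbit antibody and a small polymer detection kit may just fit $600, so get quotes first.

Optimize on spare tissue, starting with 20 minutes of citrate retrieval at pH 6. Stain three spaced slides per brain together, keeping one for GFAP if affordable and one in reserve. If SOX9 fails, try ALDH1L1.

Scan at 20x, outline a 300 µm cortical band outside the infarct and its contralateral mirror, and check automated detection against blinded manual counts, watching for brown hemosiderin. Report cells per mm² per side for each mouse, applying Abercrombie's correction if reactive nuclei are larger.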